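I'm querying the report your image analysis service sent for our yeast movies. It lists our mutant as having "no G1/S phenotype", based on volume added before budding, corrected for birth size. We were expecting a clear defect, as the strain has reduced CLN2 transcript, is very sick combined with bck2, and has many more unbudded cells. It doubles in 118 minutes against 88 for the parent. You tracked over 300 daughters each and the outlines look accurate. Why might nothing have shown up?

The likeliest explanation is that the measure we reported can miss a G1 delay in a slow-growing strain. Volume added depends on both growth rate and time, so a mutant that grows more slowly and waits longer can add the same amount. Your doubling times suggest growth about 25% slower, in which case G1 could last about a third longer with no change in added volume. We should have scored G1 duration, and described this result only as "no difference in volume added before budding".

The existing tracks should be enough to resolve this, in the following order:

1. Compare minutes from birth to budding at matched birth volume, with G1 growth rate and budding volume as cross-checks. At doubling times of roughly 90 to 120 minutes, daughters born the same size normally spend about equally long in G1, and slower ones simply bud smaller. A longer G1 here would therefore support a G1/S defect, even with a normal budding volume.
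2. Count daughters that never budded before the movie ended or were lost from tracking. A measure that requires budding leaves out the most delayed cells, so these should be included as censored observations in a time-to-budding analysis.
3. Look at the sizes before correction. If the mutant is both born larger and buds larger, adjusting for birth size can obscure that shift, particularly if the strains overlap little in size.
4. Analyse mothers separately, since a delay there would raise the unbudded fraction without appearing in the daughter data.

A longer average G1 would not by itself establish a Start defect, because slow growth produces smaller newborns, which wait longer. That also increases the unbudded fraction and can lower CLN2 transcript in an asynchronous culture, although the bck2 interaction does point towards Start. The most useful control is the parent grown at a similar doubling time on a poorer carbon source, though this may not mimic slowing by a mutation exactly. If its curve of G1 duration against birth volume stays put and the mutant's lies above it, that supports your interpretation.

If that remains ambiguous, film Whi5-GFP in both strains. Its nuclear exit separates a delay in passing Start from a delay between Start and budding.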